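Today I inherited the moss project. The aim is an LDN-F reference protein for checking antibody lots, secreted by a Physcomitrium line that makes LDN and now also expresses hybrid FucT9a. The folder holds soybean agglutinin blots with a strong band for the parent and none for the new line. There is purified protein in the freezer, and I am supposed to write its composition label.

What does that empty lane tell me? GalNAc could be masked, or it could simply be missing. In Nicotiana, this enzyme makes much fucosylated terminal GlcNAc and limited LDN-F, unlike schistosome FucTD or FucTE. I cannot assume moss behaves alike.

I will free the glycans with PNGase A and run mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. A survivor 203 Da below single LDN-F would indicate fucosylated GlcNAc. Each product gets its own line on the label, estimated as its share of total glycan intensity after digestion.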